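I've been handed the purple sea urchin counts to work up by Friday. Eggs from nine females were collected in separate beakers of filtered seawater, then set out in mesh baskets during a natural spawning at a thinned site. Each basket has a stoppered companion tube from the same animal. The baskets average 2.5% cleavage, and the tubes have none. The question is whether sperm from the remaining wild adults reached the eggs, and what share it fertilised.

With a signal this small, could the sperm have come in with the eggs? That would worry me in a hermaphroditic coral that can self. There, the parent's own sperm can produce a few percent fertilisation despite blank controls, and I would need larval genotypes to tell who the father was.

But these donors are female urchins. The sexes are separate, so the eggs came without parental sperm. The tubes also give no sign of contamination at the bench or spontaneous division. I have no reason to rear larvae for parentage.

I'll divide cleaving embryos by the total scored in each basket and subtract its companion tube, which changes nothing here. Then I'll plot all nine values and calculate the mean with a confidence interval, using baskets as replicates because eggs within one share their exposure.

My report will say that wild males fertilised about 2.5% of the deployed eggs. I'll include basket positions and exposure time, since the figure describes enclosed eggs during this one spawning.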